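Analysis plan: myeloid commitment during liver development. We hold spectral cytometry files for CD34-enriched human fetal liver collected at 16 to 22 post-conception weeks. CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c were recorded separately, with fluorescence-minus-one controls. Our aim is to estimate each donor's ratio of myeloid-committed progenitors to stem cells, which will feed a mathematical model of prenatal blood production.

Neither CD66c nor CD33 will define commitment. Both are widespread on CD34+ cells in this tissue, possibly labelling most, so scoring positives as myeloid could inflate our numerator and shrink our denominator. For each donor, we will set thresholds from the fetal controls, overlay both markers on CD34+CD38−CD45RA−CD90+CD49f+ cells, and calculate the share that each would exclude. Positive cells will stay in the stem cell count. The model will receive ratios labelled as phenotypic, and any claim that these markers identify committed cells will await sorting and functional assays.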